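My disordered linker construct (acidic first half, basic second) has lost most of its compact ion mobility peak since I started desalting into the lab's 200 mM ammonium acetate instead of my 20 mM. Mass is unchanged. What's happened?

Most likely the extra salt has opened it up. Attraction between the acidic and basic halves holds the chain compact, and 200 mM ammonium acetate, although volatile, screens that much more than 20 mM does. The opened chain then sprays as more extended, more highly charged ions.

1. Dilute some of the sample tenfold with water and compare it with an equal dilution into 200 mM, using the same tip size and settings. Compare the compact fraction over all charge states, weighted by intensity, since signal also moves between them. Recovery only in water points to screening.
2. If neither recovers, compare the two stocks' pH, since acidification weakens the attraction by protonating the acidic half.
3. If you raised the cone or trap voltages to clean up the spectra, restore them, because activation can unfold compact ions.

For continuity with your earlier data, go back to 20 mM. A series at 20, 50, 100 and 200 mM is worth running too, as 200 mM is nearer physiological ionic strength.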